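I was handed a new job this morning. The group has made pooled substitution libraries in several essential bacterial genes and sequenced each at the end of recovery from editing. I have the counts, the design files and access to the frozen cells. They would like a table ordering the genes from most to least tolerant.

Most people would simply divide detected substitutions by designed ones. But I would be counting doomed variants that haven't disappeared yet, and the gene that sheds them slowest would gain most. I need more growth first. I'll revive the pools, keep them growing exponentially with ample cells per variant, and sequence at 0, 5, 10 and 15 generations. At similar depth, I'll track the fraction of edits below about ten reads. Once that flattens for every gene, I'll score them all at the same generation. If any curve still rises, I'll keep passaging.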